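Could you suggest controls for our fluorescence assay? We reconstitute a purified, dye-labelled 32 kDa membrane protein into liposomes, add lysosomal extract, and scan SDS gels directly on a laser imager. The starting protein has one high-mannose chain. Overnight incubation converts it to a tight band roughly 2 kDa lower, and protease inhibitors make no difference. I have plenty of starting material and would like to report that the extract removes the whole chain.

That drop could also leave a sugar attached, so test your gel first. Take two aliquots of starting protein to completion, one with Endo H and one with PNGase F. Endo H spares one GlcNAc, which weighs just 0.2 kDa but can hold such a protein perceptibly higher. Precedent is slim, so scan the pair side by side more than once, placing your overnight product next to the PNGase F lane. If the pair separates, matching the lower band supports your claim. Otherwise, you will need mass spectrometry to decide.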